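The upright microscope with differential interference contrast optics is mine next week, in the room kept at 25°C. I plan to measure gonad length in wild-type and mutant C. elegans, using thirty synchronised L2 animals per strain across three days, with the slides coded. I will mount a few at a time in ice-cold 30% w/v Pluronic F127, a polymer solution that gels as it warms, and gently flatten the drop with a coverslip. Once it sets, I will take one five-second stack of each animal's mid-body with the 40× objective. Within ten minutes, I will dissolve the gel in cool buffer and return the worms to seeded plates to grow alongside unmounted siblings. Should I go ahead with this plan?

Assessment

Will the gel hold an L2 still in that room? At 30%, Pluronic F127 sets well below 25°C, and a thin drop on glass warms quickly, so there is a comfortable margin. The lamp can only warm it further, which keeps it set. Small head movements may persist, but the measurement is a mid-body length of tens of micrometres, captured in five seconds. That needs much less stillness than tracking cells for hours, and an L2 gonad fits easily within a 40× field.

Could the polymer spoil the contrast? Differential interference contrast depends on polarised light, so a strongly birefringent mount would be troublesome. This gel consists of micelles packed in a cubic arrangement, which is optically isotropic. It is also mostly water, with only a modestly higher refractive index, and flattening keeps the light path short. The gonad's outline comes from refractive differences inside the animal, so it should remain visible.

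What about the ice-cold start? Cold injury in worms depends on duration, and lethal exposures generally take hours. Here a small drop begins warming as soon as it touches the slide. A chill that brief should not alter the length of an organ that grows over hours.

Then could concentrated polymer dehydrate or starve the animals, perhaps affecting the mutant more? Three hundred grams per litre at about 12,600 grams per mole is roughly 24 millimolar. Crowded polymers exert more osmotic pressure than that figure suggests, but the cuticle slows water loss and exposure ends within ten minutes. Even a 3% volume loss would shorten each dimension by only about 1%. Ten minutes without food is similarly slight, and the unmounted siblings would reveal any lasting setback. Synchronisation, coded slides and three separate days already support a fair comparison between strains.

I am fairly confident that none of these effects will matter over so short a mounting. Go ahead as planned.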